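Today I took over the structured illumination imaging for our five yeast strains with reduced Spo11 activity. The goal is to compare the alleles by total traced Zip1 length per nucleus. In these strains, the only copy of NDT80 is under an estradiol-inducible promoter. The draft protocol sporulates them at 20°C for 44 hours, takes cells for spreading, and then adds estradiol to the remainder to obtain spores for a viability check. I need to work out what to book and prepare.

Until estradiol goes in, these cells effectively lack Ndt80, so I would be imaging a long prophase arrest. Some very weak alleles synapse extensively during such a wait, presumably by accumulating breaks, while others stay poor. Better resolution would only measure that uneven recovery more precisely. The spores would offer false reassurance, because arrest and release can also raise viability from a few percent to well over half.

My first requirement is therefore a set of isogenic diploids with NDT80 under its own promoter. I will keep them at 20°C and use ordinary fluorescence time courses to find when Red1 and synapsis peak in each. Only then will I book the microscope.

Red1 will identify prophase nuclei for me. I will trace Zip1 in at least 100 Red1-positive nuclei per strain, retaining those without synapsis as zeros and treating a lone line as a possible polycomplex. Alongside length, I will give the fraction with two or more lines, and check the order at flanking times.

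The inducible strains can separately tell us which alleles catch up when given longer.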